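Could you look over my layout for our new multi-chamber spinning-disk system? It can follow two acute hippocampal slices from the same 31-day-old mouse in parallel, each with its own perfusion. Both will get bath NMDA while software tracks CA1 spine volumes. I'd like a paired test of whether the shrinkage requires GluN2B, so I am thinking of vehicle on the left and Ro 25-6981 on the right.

Fill the right-hand reservoir with 2 µM conantokin-G, a competitive GluN2B antagonist, and perfuse it from 40 minutes before recording through the final frame. In juvenile mouse slices, Ro 25-6981 spares this shrinkage even while halving NMDA receptor current, although GluN2B is required. Your chambers would match, and you would wrongly exclude the subunit.

Capture baselines, give both slices 20 µM NMDA for 3 minutes and track the same spines for an hour. Anticipate about 15% loss on the left and a few percent on the right. Run every pair that way.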